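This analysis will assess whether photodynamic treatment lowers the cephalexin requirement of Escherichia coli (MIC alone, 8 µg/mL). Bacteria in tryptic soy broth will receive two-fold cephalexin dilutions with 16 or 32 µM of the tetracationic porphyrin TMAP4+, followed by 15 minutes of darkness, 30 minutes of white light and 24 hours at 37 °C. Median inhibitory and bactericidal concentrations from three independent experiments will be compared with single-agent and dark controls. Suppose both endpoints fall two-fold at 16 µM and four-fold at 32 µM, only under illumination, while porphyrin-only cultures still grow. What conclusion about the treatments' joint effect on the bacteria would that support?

Let's follow the cephalexin from well to endpoint. Could it bind or quench the porphyrin first? We have at most about 23 µM at the relevant dilutions, carrying little net charge, in broth full of competing peptides. Substantial binding would need an affinity we have no reason to expect. Quenching would also weaken killing, and the dark controls show no gain from simply mixing them.

Next comes the light. Singlet oxygen could oxidize some cephalexin, but losing drug would raise the apparent MIC, so that would make our observed fall conservative.

Finally, we read growth and survivors. Porphyrin-only wells can turn turbid despite considerable initial killing, so cephalexin may face fewer or injured cells. That could contribute to a shift this size, which limits our claim about mechanism, but it still counts as a joint effect on the bacteria.

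We can conclude that photodynamic treatment lowers the cephalexin needed for both inhibition and killing, in a light-dependent and dose-dependent way, with the MIC falling from 8 to 4 and 2 µg/mL. The four-fold shift is the firmer evidence, since two-fold is one dilution. Calling it formal synergy would require the illuminated porphyrin's own MIC and a fractional inhibitory concentration index.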